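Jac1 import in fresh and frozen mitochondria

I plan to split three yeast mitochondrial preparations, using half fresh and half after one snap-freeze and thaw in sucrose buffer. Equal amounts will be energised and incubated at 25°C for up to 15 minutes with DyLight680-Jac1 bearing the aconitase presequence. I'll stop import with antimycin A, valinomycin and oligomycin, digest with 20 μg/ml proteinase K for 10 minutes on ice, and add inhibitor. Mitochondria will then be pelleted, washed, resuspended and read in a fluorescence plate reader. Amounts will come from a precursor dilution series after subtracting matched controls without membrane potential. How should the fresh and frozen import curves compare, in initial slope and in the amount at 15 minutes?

I'll trace the dye from the added precursor to the well. First, Jac1 must cross both membranes, which requires an energised inner membrane. Freezing could rupture some mitochondria, leaving more precursor outside to be digested and lowering the slope. A large drop would need a correspondingly large damaged fraction or a weakened potential. However, one snap-freeze in sucrose is the normal way to store yeast mitochondria for import, and with prompt thawing they retain good activity, so I expect a small loss at most.

Once inside, Jac1 loses the aconitase presequence, and the labelled mature protein remains in the matrix. Could it then leak out, be digested or be left in the supernatant more often in the frozen sample? Freezing can nick outer membranes, but Jac1 is also behind the inner membrane, which excludes proteinase K. Any mitochondrion that imported it had a sealed inner membrane after thawing, and mild digestion on ice and an isotonic wash should leave that intact. The inhibitors stop further entry without releasing completed imports, and mitochondria with nicked outer membranes still pellet.

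At the plate reader, I count all remaining dye, including any on stuck precursor or digestion fragments. Frozen material might retain slightly more of these. But washing removes soluble fragments, and each half has its own depolarised control to subtract what remains. Only a background that depended on both freezing and membrane potential would distort the comparison, and I see no reason for that to rival the import signal. Any calibration difference between free precursor and dye within mitochondria should affect both halves alike.

I therefore expect the curves to lie close together, with similar initial slopes and similar amounts at 15 minutes. The frozen halves may run slightly lower on both measures, but a single snap-freeze should not cause a substantial import defect.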